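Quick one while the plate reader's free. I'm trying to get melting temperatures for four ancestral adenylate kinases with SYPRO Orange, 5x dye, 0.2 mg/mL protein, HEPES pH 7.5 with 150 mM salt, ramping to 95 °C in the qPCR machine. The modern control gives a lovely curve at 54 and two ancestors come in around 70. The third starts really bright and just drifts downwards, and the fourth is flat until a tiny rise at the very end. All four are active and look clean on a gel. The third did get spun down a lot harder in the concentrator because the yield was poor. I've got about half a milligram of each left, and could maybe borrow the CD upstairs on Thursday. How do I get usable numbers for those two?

The third probably contains aggregate from concentrating, which binds dye from the start, though it could have an exposed hydrophobic patch. The fourth is probably so stable that it only begins melting near 95 °C.

1. Spin the third at about 20,000 g for 15 minutes, remeasure the supernatant and rerun it. If it is still bright, take the monomer peak from a small size exclusion column and use it unconcentrated. If that is bright too, switch to CD.
2. Run the fourth to 99 °C with 0, 0.5, 1, 1.5 and 2 M guanidinium chloride. A transition moving into range confirms high stability, although extrapolating to zero gives only an estimate. Include dye blanks and your modern control.
3. Book Thursday's CD and reserve 200 µg of each. Exchange into 10 mM phosphate with 150 mM sodium fluoride, since HEPES and chloride absorb in the far UV. Use 0.2 mg/mL in a stoppered 1 mm cell, following 222 nm at 1 °C per minute. Take spectra before heating and after cooling to check reversibility, and melt the control too so you can compare methods.

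If the fourth is still folded at the top of the CD ramp, reporting a Tm above 95 °C is perfectly respectable.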